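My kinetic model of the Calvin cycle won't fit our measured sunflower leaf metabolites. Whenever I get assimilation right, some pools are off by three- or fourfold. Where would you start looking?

I'd start by checking that the model and measurements describe the same pools. The model probably predicts free stromal concentrations, while an extract includes other compartments and enzyme-bound material. Much of the hexose phosphate and some of the 3PGA and DHAP are cytosolic, and Rubisco's several millimolar of active sites can bind much of the RuBP. Add these contributions to the model output before comparing, using published nonaqueous fractionation data as a first estimate.

Then plot the log of measured over predicted for each metabolite, in pathway order. Excesses confined to those pools support that explanation. A similar offset everywhere suggests the unit conversion or the total phosphate pool. A stromal volume of about 25 to 65 µL per mg chlorophyll is commonly assumed, so that choice alone can move everything more than twofold. Check too that the conserved phosphate total can hold your measured stromal esters with some free phosphate left over.

If the model has too much substrate and too little product at one step, suspect its kinetics, particularly at FBPase, SBPase or phosphoribulokinase. Borrowed constants and fully activated assay rates often transfer poorly to a living leaf. Fix the flux at the measured value, allowing for photorespiration, insert your stromal concentrations and solve each rate equation for the Vmax it needs. This finds the awkward steps without running an optimiser. For near-equilibrium reactions, check the equilibrium constants instead, and sum any isomers your assay doesn't resolve.

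Low measured RuBP with high 3PGA would make me question the harvest, since a second or two of shade or slow freezing can produce that pattern. A few leaves freeze-clamped under the gas exchange conditions would settle it.

Finally, refit assimilation and pools together, using log residuals, several starting points and Vmax values free within about two- to threefold. Assimilation alone barely constrains the pools, and agreement within twofold is respectable. If one still resists, data at a second light or CO2 level will help expose missing regulation. If measured SBP stays too high, refit without it or check how much labels in 13CO2, since in maize and cassava much of that signal can come from outside the cycle, though this may not apply to sunflower.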